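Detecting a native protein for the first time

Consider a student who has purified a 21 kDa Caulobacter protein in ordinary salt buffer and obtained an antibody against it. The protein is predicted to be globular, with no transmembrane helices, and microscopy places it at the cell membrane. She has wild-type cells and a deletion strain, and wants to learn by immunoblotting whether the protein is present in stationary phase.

The first blot should carry each extract both unheated and boiled. Many workers omit boiling only for proteins that cross the membrane several times, but a compact, readily soluble membrane-associated protein can also lose its entire signal. The empty lane then resembles low expression, while a heat-tolerant loading control looks normal. Aggregation is a plausible but unproven explanation, and how often such proteins are affected is unknown.

Break the cells by sonication on ice with protease inhibitors, since the unheated samples cannot depend on heat for lysis or protease inactivation. Add reducing Laemmli buffer and make two aliquots of each extract. Incubate one for 10–15 minutes at room temperature and the other for 5 minutes at 95 °C. Run equal amounts together without delay, including purified protein given each treatment.

Identify the target by its absence from the deletion strain, because unheated proteins may migrate at unexpected positions. Adopt whichever treatment gives the stronger specific band, retaining boiling if they are equal. Two blank lanes justify only the description "not detected."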